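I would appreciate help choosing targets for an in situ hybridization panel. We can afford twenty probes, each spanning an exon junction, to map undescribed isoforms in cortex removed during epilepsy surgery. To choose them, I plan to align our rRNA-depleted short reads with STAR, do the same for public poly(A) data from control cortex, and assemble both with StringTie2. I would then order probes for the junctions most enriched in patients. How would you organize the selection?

Clean up the junctions before ranking them, or you risk buying probes for splices that never occur. STAR reports false introns between similar repeats that sit near each other. In rRNA-depleted cortex, suspect junctions account for about 7% of spliced alignments, which is five to eight times the poly(A) level. Your ranking would therefore favor them as patient-enriched. A canonical motif, presence in many patients or a database entry would not rule them out.

First, put every patient and control alignment through EASTR. It measures the similarity of 100-base windows around each pair of splice sites, counts the copies of that sequence in the genome, and discards alignments at suspect junctions. This does more for your shortlist than adjusting STAR would. Keep the list of flagged junctions.

Second, run StringTie2 on the cleaned files. You should get about 5–20% fewer unannotated introns, and usually a few more reference transcripts.

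Third, record the flagged fraction in each group and recount distinct junctions. Use only those counts for ranking.

Fourth, check motif, overhang and read support as usual, since the screen does not judge junctions whose flanks are unalike.

Fifth, look for flagged junctions in genes that matter to you, because some could be real. Align their reads again, end-to-end and unspliced. Reads that fit a single repeat copy with a few differences cannot establish a junction, so strike that target. If the reads require a splice and reach unique sequence on each side, reserve it until you have checked genomic DNA for a deletion and found it in direct RNA reads.

Finally, check your leading candidates against rRNA-depleted control cortex screened in the same way, so that preparation no longer tracks diagnosis. Order probes for the twenty best-supported junctions that remain enriched.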